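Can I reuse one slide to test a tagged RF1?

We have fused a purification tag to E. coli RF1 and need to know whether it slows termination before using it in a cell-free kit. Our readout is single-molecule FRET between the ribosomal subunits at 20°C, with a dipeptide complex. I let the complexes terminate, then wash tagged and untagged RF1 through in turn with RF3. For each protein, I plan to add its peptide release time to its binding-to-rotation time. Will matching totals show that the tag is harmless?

A ribosome's first termination includes a slow activation step before rotation, and later RF1 bindings bypass it. On a reused slide, you would never see whether the tag affects the longest part of the wait. For very short peptides at 20°C, that wait is around 30 s even with saturating RF3, roughly ten times what your sum would suggest. Peptide release accounts for only about half a second.

So give each protein fresh complexes with intact peptidyl-tRNA, and measure from the first RF1 arrival. Match the temperatures carefully. The wait drops to about 1 s at 30°C, so a slightly warmer slide could look like a tag effect.

Take six-minute movies at 10 frames per second, which captures both the long wait and the quick steps afterward. Get dye lifetimes near 300 s, since a 30 s lifetime would halve your apparent mean. Include a run without ribosome recycling factor, and sort first visits from return visits.

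For each protein, run an RF3 series that includes zero and fit:

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

τ is the mean wait, ka is the activation rate, K is RF3's dissociation constant, and k0 and k3 describe rotation with RF3 absent and bound. Remove 1/ka for return visits. The plateau cannot separate ka from k3, so obtain k3 with labeled RF3, timing only from the visit that produces rotation.

Then do three checks. RF1 departure after rotation should be similar for first and return visits, normally near 1 per second. Separately measured peptide release should be fast. Finally, with excess complexes and saturating RF3 in bulk, active RF1 divided by the initial release rate should approximate the plateau.

The physical basis of activation is unknown, so I cannot predict what your tag will do. Comparing the two ka values will tell you for this peptide and stop codon.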